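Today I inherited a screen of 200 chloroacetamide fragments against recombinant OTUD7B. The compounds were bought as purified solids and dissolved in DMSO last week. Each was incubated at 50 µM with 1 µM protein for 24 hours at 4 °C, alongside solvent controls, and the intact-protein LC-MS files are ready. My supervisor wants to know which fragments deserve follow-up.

The standard analysis ranks fragments by percentage labelling, which fails if something in the wells has destroyed the protein signal. That can happen to OTUD7B when chloroacetamides are made with excess activated ester, quenched with hydroxylamine and used crude. With such mixtures I would want the protein's tolerance tested beforehand, and an unquenched screen with reagent blanks if it proved sensitive.

These stocks, however, were made from purified solids. There is no leftover ester to destroy and no hydroxylamine to carry over. A quench test would answer nothing, so I will use the standard analysis.

I will deconvolute the spectra, confirm the unmodified mass in the solvent controls and make the normal check of spectrum quality. For each well, I will look for a shift equal to the fragment's mass minus HCl. After setting aside fragments that attach more than once, I will calculate labelling as 100 × adduct intensity / (adduct intensity + unmodified intensity). The strongest labellers will go forward to repeat measurements and a separate selectivity check.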